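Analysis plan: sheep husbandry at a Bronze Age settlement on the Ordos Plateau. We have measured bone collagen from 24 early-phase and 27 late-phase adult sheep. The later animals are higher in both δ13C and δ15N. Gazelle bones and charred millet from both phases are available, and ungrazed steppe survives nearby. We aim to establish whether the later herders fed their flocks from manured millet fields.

The usual approach reads higher δ13C as millet and higher δ15N as manure, but wild grazing can raise both. In semi-arid northern China, wild C4 herbs can exceed neighbouring C3 herbs in δ15N by roughly 1–5‰, depending on species. We will therefore remove that contribution first.

1. We will estimate D, the C4 minus C3 difference in δ15N, within unmanured plots, weighting species by likely intake. Pending those measurements, we will use 2.3‰ and test 1–5‰, zero and negative values.
2. We will derive each phase's C4 fraction, f, from δ13C, substituting the C4 share of dietary nitrogen if the forages differ in nitrogen content.
3. We will subtract D × (f_late − f_early) from the observed δ15N rise, propagating uncertainty in D, diet and phase means.

A residual indistinguishable from zero will mean that wild forage suffices, although foddering remains possible. A clearly positive one will make manuring a candidate, alongside aridity, dung-enriched pasture and physiology. Because evidence for the offset is mixed, we will check our interpretation against the gazelles and charred millet.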